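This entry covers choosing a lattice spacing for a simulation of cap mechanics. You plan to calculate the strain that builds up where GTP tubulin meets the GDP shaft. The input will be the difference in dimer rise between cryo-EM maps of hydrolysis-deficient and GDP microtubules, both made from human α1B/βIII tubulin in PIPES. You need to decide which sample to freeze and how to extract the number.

Grow the hydrolysis-deficient sample from seeds with 2 µM αE254Q, 8 µM αE254N and 1 mM GTP. This blend assembles essentially like wild type and gives mostly 13 protofilaments.

Pure Q looks like the natural choice because its substitution is the most conservative, but it grows and nucleates too fast, and its spacing differs too. The blend is about 2% longer per dimer than the GDP lattice. Pure Q shows perhaps half that expansion, although sample preparation and the GDP baseline could shift the ratio. If your model's elastic energy scales with strain squared, halving the input would quarter the answer.

Leave EB3 off the grids, because decoration hides the difference in rise and makes the twist negative in both samples. Matching twist does not make them interchangeable, since their 13-protofilament lattices twist essentially alike anyway.

One workable route is to select 13-protofilament microtubules, reconstruct without imposing symmetry, and treat the GDP sample the same way. Calculate expansion as (blend rise − GDP rise)/GDP rise. Enter that value in the simulation, and describe it as the expansion of a cap mimic.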